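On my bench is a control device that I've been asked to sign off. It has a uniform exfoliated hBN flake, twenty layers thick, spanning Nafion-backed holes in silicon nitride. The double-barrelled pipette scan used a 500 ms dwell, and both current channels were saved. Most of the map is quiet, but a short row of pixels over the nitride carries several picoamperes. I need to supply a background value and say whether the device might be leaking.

Could that row be real transport through the crystal? That can happen over solid support when protons cross a permeable sheet and then follow the cavity under a wrinkle to a polymer-backed hole, probably through water. The little evidence there is comes from monolayer hBN. This flake has twenty layers, and transport is already undetectable at about four. Even a perfectly connected cavity would receive no protons through an intact sheet this thick. I have no reason to trace wrinkles before choosing a blank, and the ordinary reading applies: the row is a suspected leak, damage or measurement artefact.

I'll work through it in the normal order.

1. I'll average the closing 100 ms of each dwell, after checking that the charging transient has died away.
2. I'll inspect the current between the barrels. Quiet pixels must show proper droplet contact, and an abrupt change along the active row would suggest spreading or unstable wetting.
3. I'll calculate the background mean and spread from the supported area, leaving out the suspect row and recording that exclusion. I expect the instrument's noise floor, somewhere near 10 fA.
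4. I'll compare the covered holes with that value, using histograms of log current. Intact thick hBN should be indistinguishable from background there too.
5. I'll land on bare Nafion to confirm a large response, since a broken circuit would also give a quiet map.
6. I'll rescan the row with a fresh pipette. If it returns in the same place, I'll examine that area for a tear, a cracked support or stray polymer on top.

If the row disappears and the other checks pass, I can sign off the device and note a probable probe artefact. If it persists, I'll report the background with a warning of suspected leakage, and keep the device out of use until the fault is found.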